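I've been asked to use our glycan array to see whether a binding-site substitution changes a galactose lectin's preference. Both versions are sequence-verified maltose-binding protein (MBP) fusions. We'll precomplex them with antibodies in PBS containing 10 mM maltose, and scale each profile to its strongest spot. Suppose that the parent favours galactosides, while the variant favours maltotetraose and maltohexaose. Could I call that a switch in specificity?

A mistaken construct is the obvious fear, but the sequencing answers it. The weak point is that both proteins carry a second binding site, silenced only by a soluble rival that binds less tightly than some printed targets. Competition depends on both contestants, so an apparently overwhelming dose can leave the best targets occupied. Dense printing and clustering probably favour the surface further.

My second site is MBP's. If the substitution simply kills the lectin, leftover tag binding becomes the strongest signal, and scaling promotes it to 100%. I'd be reporting a new function for a dead protein.

I couldn't claim a switch, then. Even at 10,000 times its Kd, maltose can leave MBP on maltotriose and longer maltodextrins. I'll run both fusions with maltotriose, a roughly sixfold stronger competitor, at 10 mM for binding and 1 mM throughout washing. Matched MBP alone should light those spots without competitor and leave them blank with it. Because maltotriose might also inhibit a real α-glucan site, a blank variant wouldn't disprove a switch. To settle that, I'd retest with MBP removed or replaced.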